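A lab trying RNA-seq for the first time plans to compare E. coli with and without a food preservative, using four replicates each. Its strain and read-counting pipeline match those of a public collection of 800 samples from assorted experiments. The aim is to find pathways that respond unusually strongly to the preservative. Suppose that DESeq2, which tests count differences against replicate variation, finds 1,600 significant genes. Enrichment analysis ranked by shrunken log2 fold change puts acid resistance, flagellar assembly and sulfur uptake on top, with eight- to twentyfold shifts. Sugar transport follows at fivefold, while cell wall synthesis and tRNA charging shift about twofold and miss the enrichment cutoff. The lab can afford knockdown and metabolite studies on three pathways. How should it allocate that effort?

Your top three would be the natural choices if the largest shifts were also the most unusual, so consider whether you could get this list from a preservative with no particular effect on those pathways.

Replicate noise is an unlikely explanation, because four replicates and shrunken estimates should rarely yield coordinated eightfold changes by chance. A general response to disturbance is much harder to dismiss. From what is known of E. coli, acid resistance, flagellar and sulfur genes swing widely with growth rate, medium and many unrelated stresses. Cell wall synthesis and tRNA charging are essential functions usually held within narrower limits. A twofold shift there could be exceptional, while a twentyfold flagellar shift could be routine.

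Your analysis cannot separate these possibilities. DESeq2 compares a change with variation among replicates, and the ranking compares it with changes in other genes. Neither asks how far the same gene usually moves when conditions change. Acid resistance might be a specific response if the preservative is a weak acid, but its rank alone does not show that.

The public collection supplies the missing comparison, and the matching strain and pipeline make it usable. Calculate treatment-versus-control changes within each of its experiments, so that differences between laboratories do not inflate the spread. Then express each gene's preservative response relative to its usual spread, and rerun the enrichment on that ranking across all adequately expressed genes. This costs some analysis time and no new cultures.

I think it likely that some of your leaders will fall, and plausible that cell wall synthesis or tRNA charging will rise. I would not promote those two on intuition, though, since slower growth can move them too, and the collection will show whether twofold is really rare.

Hold the knockdown and metabolite work until that reranking is done, then give the three places to the pathways that most exceed their own usual responses, even if their raw shifts are only twofold.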